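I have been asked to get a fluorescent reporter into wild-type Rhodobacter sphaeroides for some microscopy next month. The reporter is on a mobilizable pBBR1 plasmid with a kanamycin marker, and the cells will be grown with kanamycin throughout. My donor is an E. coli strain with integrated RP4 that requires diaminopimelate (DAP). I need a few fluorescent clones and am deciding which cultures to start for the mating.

Do I need more than donor and recipient? With mini-Tn7 delivered on suicide plasmids, this species can give no colonies even from RP4 donors. There I would add a conjugal helper strain and, for better yield, pre-express tnsABCD in the recipient. But my pBBR1 plasmid replicates in Rhodobacter, so nothing has to transpose during a brief burst of transposase expression. The ordinary mating fits this job. I will mix washed donor and recipient, mate at 30°C on agar with DAP, select on kanamycin without DAP, and check restreaked colonies for fluorescence.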